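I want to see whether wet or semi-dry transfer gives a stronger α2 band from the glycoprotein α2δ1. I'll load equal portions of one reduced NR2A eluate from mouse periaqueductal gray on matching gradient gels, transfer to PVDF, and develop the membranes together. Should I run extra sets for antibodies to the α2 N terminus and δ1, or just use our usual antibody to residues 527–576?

Best answer: Reading amounts from a single kind of binding site is risky when samples differ in how exposed it is. Amyloid fibrils formed with an amphipol polymer can almost vanish from a dye assay, possibly because polymer keeps the dye off them. Your usual antibody has a comparable weakness: it can report α2δ1 with NR2A while missing it with NR1 and NR2B, perhaps because those pools bear other sugars. That is why partner comparisons need the extra antibodies.

For that bias to arise, however, the lanes must contain different pools. Yours all come from one tube, so any unrecognised share is identical on both gels, and the NR2A pool is one this antibody sees. Use the usual antibody alone, take matched, unsaturated exposures, and choose the transfer with the stronger band.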